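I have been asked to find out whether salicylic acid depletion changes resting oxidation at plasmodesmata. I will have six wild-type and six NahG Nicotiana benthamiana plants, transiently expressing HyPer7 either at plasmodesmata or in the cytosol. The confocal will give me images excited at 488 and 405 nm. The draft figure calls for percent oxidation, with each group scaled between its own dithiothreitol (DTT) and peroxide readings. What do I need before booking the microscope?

A DTT reading is only a minimum if DTT pushes the ratio down, and in NahG cytosol and plasmodesmata it pushes the ratio up within three minutes. Wild type goes down as expected. The draft figure would therefore subtract too much from NahG alone, understating its oxidation and possibly creating the very difference I am looking for. The resting ratios will not alert me, because they are near normal in NahG.

So DTT is out as the NahG minimum, and that settles the main comparison. My steps are these.

First, I will infiltrate matched leaves of each genotype with water or 10 mM DTT, for both sensor locations, and image at three minutes. This supplies my mocks and records the direction of the response in every group.

Second, I will calculate R = F488/F405 and divide each value by the mean wild-type mock ratio for the same compartment. No DTT reading enters that number. Both genotypes get this treatment, even though wild type could be calibrated.

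Third, if someone needs a scaled value, I will try ascorbate peroxidase (APX) targeted to the sensor's compartment, without DTT. It lowers the ratio about as far as DTT at wild-type plasmodesmata, but it is not an established standard, so I must see it lower the NahG ratio against a control lacking the enzyme. Adding DTT on top would be a mistake, since DTT raises the ratio at plasmodesmata carrying APX even in wild type.

Fourth, given a valid minimum, I can calculate 100 × (R − Rmin)/(Rmax − Rmin). Rmax comes from 10 mM peroxide at three minutes in leaves without added APX, measured in each genotype because NahG cytosol responds more strongly. That dose does not saturate the wild-type cytosolic sensor, so I would call the result an operational index.

I am changing the figure's axis to ratio relative to wild-type mock.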